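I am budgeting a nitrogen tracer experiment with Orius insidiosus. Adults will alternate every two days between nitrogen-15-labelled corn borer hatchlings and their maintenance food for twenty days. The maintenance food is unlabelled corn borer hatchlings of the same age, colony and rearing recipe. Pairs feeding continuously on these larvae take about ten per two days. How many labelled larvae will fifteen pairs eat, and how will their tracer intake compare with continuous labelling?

A predator's consumption in one period depends on how well it fed in the period before. After a much richer food, such as moth eggs, a bug may eat only about a third of its usual number of caterpillars, apparently living on reserves. The schedule then overstates intake.

Your maintenance food, however, is the same kind of larva as your labelled prey. The isotope makes no practical difference to food quality, so the bugs will enter each labelled period as hungry as those behind your baseline. You can scale by time in the usual way.

Twenty days contain five labelled periods. At ten larvae each, expect about 50 per pair, or 750 across fifteen pairs. Tracer intake should be about half that under continuous labelling, although the amount retained will also depend on excretion and egg laying.

Prepare enough for a surplus. Offering sixteen per period requires 15 × 5 × 16 = 1,200 labelled hatchlings. Count survivors at each change, note predator deaths, and subtract the losses seen in dishes without bugs.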